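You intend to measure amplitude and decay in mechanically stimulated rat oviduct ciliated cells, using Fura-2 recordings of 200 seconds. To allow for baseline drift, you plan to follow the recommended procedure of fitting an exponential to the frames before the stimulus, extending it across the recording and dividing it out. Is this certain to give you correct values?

**What to expect.** No, this is the first correction to try, and it has to pass a test on your setup. The ratio can drift because its two signals decline at different rates, and a constant baseline then distorts amplitude and recovery. However, a curve that fits a few opening seconds can miss the following minutes and add error of its own.

**What to do.**

1. Image an unstimulated field for all 200 seconds with your normal illumination. Plot each channel and the ratio, both with and without background subtraction. If subtraction cures the drift, or the drift is negligible beside your smallest response, use a constant baseline.
2. If drift remains, run the same duration with far fewer exposures. Improvement points to bleaching or light damage. Unchanged drift points to dye leakage, redistribution or a real change in calcium, and real change is not an artefact.
3. Acquire at least 10 seconds of baseline, comprising 10 to 50 frames. Fit D(t) = a·exp(−bt) to the whole-field ratio in these frames alone. Resist anchoring the curve on the last frames, because these cells generally have not returned to rest within a few minutes of mechanical stimulation.
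4. Apply the same fitting window to the unstimulated recording, and compare the extended curve with everything that follows. This is the deciding test, and a close fit within the window cannot replace it.
5. If the prediction holds, correct the stimulated traces with R(t)·D(0)/D(t).
6. Confirm that cells which did not respond are flat through to the last frame.
7. Repeat the calculation at the upper and lower limits of b, and note how much amplitude and decay time change.

**How to decide.** If the prediction misses or corrected nonresponders slope, set the correction aside and investigate the source of the drift. If both checks pass, report the corrected values with the range from step 7.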